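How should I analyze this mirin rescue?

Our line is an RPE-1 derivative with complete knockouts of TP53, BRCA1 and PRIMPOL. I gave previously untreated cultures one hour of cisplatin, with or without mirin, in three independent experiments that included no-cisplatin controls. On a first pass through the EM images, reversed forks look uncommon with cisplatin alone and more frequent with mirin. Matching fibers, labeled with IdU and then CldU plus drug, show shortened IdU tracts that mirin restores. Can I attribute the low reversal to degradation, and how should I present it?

Yes, the usual reading fits. Mirin rescue becomes ambiguous when PRIMPOL repriming competes strongly with reversal, as it can after a genotoxic pre-dose. Mirin then also affects the gap-forming pathway and may increase reversal without having saved forks from destruction. Your cells have no PRIMPOL, so that route is absent. Go ahead with the standard analysis.

1. Code the images so that you score them blind. Use the same criteria for a reversed fork in every condition, and decide beforehand how to handle junctions that could be accidental crossings of DNA molecules.

2. For each sample, divide the number of reversed forks by the total number of scorable replication forks and multiply by 100. Keep the three experiments separate, and state how many molecules you scored.

3. Within each experiment, subtract the percentage for cisplatin alone from that for cisplatin plus mirin. Show the individual differences, their mean and its uncertainty, with the no-cisplatin controls alongside. The independent experiment is your unit of replication.

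4. Measure IdU lengths on two-color fibers and take the median for each sample. Calculate percentage shortening as 100 × (1 − treated median / control median), using the corresponding no-cisplatin control. Do this with and without mirin.

5. Put the microscopy and fiber panels together, so readers can see that the same treatment preserves nascent DNA and recovers reversed forks.

If blind scoring confirms your first impression, write that the data support MRE11-dependent degradation of reversed forks after cisplatin in this background. Give the full genotype, the mirin concentration and the treatment times in the legend. Describe the increase as the frequency recovered by mirin, since microscopy is a snapshot and inhibition may be incomplete. The samples you already have are sufficient for that conclusion.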